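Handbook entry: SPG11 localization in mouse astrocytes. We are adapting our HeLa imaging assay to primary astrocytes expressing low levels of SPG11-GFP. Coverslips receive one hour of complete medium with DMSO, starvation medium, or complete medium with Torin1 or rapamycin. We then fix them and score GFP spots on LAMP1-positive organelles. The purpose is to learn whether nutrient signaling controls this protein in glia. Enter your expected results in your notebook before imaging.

1. Record kinase activity, Rag nucleotide state and, above all, mTORC1 location for each treatment. Starvation releases mTORC1 from lysosomes, whereas inhibitors can trap it there, possibly excluding SPG11.
2. Predict starvation highest, DMSO intermediate and both drugs lowest. In HeLa cells, inhibitors strip even basal AP-5/SPG11/SPG15 from lysosomes within an hour. Astrocytes may differ, so this ranking is provisional.
3. Start with 250 nM Torin1 and 200 ng/ml rapamycin, and co-stain mTOR. Phospho-S6K falls with drugs and starvation alike, so it cannot reveal trapping.
4. Include an hour of 100 nM wortmannin to define the floor, since recruitment needs PI3P. Amplify with anti-GFP if DMSO cells barely exceed it.
5. Count puncta per cell at one threshold, keeping zeros, and divide each treated mean by its replicate's DMSO mean. Brightness misleads because released protein fills the cytosol.
6. Repeat after RAPTOR knockdown, which removes lysosomal mTORC1. If competition explains the loss, the drugs should stop causing it. Both that mechanism and this rescue remain unproven.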